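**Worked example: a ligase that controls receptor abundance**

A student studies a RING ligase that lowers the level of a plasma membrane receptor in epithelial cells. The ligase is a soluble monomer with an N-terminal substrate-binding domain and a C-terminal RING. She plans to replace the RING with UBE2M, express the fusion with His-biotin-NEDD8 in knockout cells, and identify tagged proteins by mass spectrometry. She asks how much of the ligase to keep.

Keep everything except the RING, as planned. A panel of shorter fragments is needed when the ligase spans the membrane several times, because a fusion retaining that region can be expressed yet barely transfer NEDD8. This ligase is soluble and has no such region. Only its target sits in a membrane, and further trimming would risk losing substrate contacts. Make the single fusion and run the routine blots for expression, total NEDD8 conjugates and receptor modification, with the unfused ligase as baseline. Once labeling is confirmed, proceed to purification and mass spectrometry.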